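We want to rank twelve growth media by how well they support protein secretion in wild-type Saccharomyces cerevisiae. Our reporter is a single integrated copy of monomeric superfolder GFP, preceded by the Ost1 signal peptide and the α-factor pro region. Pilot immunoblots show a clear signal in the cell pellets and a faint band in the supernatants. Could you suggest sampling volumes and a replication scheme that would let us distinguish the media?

Most people would first concentrate the supernatants and add replicates. That sharpens the measurement, but your reporter is probably losing most of its secretable product to the vacuole, so your ranking could partly reflect differences in that loss.

Settle the leader first. The pro region helps this GFP chiefly by rescuing posttranslational entry into the endoplasmic reticulum. Ost1 works during translation and needs no rescue. The combination exits that compartment faster and performs well in Pichia, yet in your yeast it suffers more Vps10-dependent diversion and secretes less.

Remove the pro region, Kex2 site and spacer, keeping the signal peptidase site intact. Some diversion will remain, so look for GFP inside vacuoles stained with FM 4-64. If you can alter the host, remove Vps10 domain 1 and verify that carboxypeptidase Y stays intracellular.

Because laboratories have had mixed outcomes, particularly with other proteins, test the shortened construct against your current one and the complete α-factor leader. Examine band size and intensity in both fractions, then use the best strain's signal and variability to set volumes and replicates.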